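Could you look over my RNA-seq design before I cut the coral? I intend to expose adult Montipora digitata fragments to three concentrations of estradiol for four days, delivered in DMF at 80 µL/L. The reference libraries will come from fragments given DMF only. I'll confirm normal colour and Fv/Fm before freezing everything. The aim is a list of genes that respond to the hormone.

Add a seawater group, and check for mesenterial filament ejection before you freeze anything. DMF triggers it in at least one clone of your species, probably at doses under the conventional 100 µL/L. Colour and Fv/Fm reveal nothing over four days even at fifteenfold that limit, so your reference corals could be reacting unnoticed.

First see whether you can reach your concentrations without a carrier. Estradiol needs its own validation, so analyse the water when fresh and just before renewal.

If you still need DMF, put six fragments in separate vessels at your planned dose and six in seawater. Renew at 48 h, and have someone unaware of the groups mark ejection present or absent under a stereomicroscope at 96 h. With no excess, keep the dose. If the groups are only one or two fragments apart, repeat with more. With a clear excess, try about 6 µL/L or less and recheck, as no dose is known to be safe.

In the main run, match DMF across the dosed groups and score every group again. Hold off ordering libraries until you have settled the dosing.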